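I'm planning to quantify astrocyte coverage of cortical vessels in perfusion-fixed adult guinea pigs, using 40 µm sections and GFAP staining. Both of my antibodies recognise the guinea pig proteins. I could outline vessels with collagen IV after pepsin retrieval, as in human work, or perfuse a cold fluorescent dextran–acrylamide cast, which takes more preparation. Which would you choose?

Species reactivity is the usual worry with guinea pigs, but you have that covered. Think instead about the route each label takes. Anything that has to get past a sheath is liable to miss the most thickly sheathed sites. For instance, a chemical aimed at the inside face of a membrane transporter can seem only weakly inhibitory, simply because little of it enters the cell.

Collagen IV lies beneath astrocyte endfeet, whereas a cast fills the lumen. If endfeet impede the antibody, your mask will exclude the best-covered vessels and your animals will seem to have less coverage than they do. In perfusion-fixed adult rats, healthy ones included, segments with the most GFAP often show little or no collagen IV after pepsin. Access is just one possible explanation, and for guinea pigs I can only suspect the same pattern.

I'd choose the cast, subject to a pilot, since its support is limited and comes from mice. Don't casually substitute tomato lectin, which can label mouse vessels incompletely, or fluorescent gelatin, which can cut their GFAP-positive area. Check that the cast survives processing, runs through GFAP-dense stretches, and leaves GFAP looking as it does after conventional fixation. Co-stain the pilot for collagen IV too. If collagen gaps favour GFAP-rich segments at matched depth and calibre, keep that channel out of your mask.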